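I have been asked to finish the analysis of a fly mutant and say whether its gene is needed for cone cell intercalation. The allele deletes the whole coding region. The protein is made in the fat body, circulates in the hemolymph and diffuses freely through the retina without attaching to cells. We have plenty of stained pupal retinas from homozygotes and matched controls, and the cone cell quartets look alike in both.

Could removing this protein everywhere conceal a role? That happens with adhesion proteins, because competing junctions can stay balanced when all cells lose the protein together. Such cases call for mosaics scored by the position of the mutant cells. This protein, however, arrives from another organ and reaches every retinal cell freely. A mutant clone in the eye would receive the same supply as its neighbors, so it would create no difference. I will compare the fraction of completed quartets per animal between homozygotes and controls. If they agree, I will report that intercalation does not require the gene under these conditions.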